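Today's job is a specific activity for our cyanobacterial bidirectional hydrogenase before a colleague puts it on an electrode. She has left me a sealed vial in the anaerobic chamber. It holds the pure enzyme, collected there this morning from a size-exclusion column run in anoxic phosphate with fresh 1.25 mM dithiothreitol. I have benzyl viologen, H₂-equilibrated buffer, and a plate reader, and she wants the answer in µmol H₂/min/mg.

I should assay this sample as it is, using the ordinary viologen procedure. Extra preparation matters for cleared crude extracts, which can stall even under anoxic handling, probably because of small inhibitors or residual oxygen. Those I would desalt anaerobically and supplement with 2.5 mM reduced glutathione. This enzyme, however, has just come through a sizing column into anoxic buffer with fresh thiol. The lysate's small molecules are gone, and another column would only cost protein and time.

1. I will measure protein with an assay that tolerates dithiothreitol, such as Bradford, and make a few dilutions in the column buffer. The working samples stay in the chamber, since seconds in air can remove most of the activity.
2. I will calibrate absorbance per mM using benzyl viologen reduced with titanium(III) citrate, in the same plate type and volume as the assay.
3. I will add 20 µL of enzyme to 200 µL of H₂-equilibrated buffer at 30°C, giving 1 mM benzyl viologen. Blanks get column buffer in place of enzyme, which also reveals any dye reduction by the thiol.
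4. I will record at 545 nm long enough to pass any lag and establish a steady slope. I will use dilutions that stay within the reader's linear range and check that the slope scales with protein.
5. I will subtract the blank slope and calculate µmol H₂/min/mg as slope per minute × 0.22 mL ÷ (2 × absorbance per mM × mg protein in the well). The two is there because each H₂ reduces two viologen molecules.

My colleague will get that value together with the time window, temperature, pH, and H₂ percentage. A chamber atmosphere need not saturate the enzyme, so I will label it as the activity under those conditions.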